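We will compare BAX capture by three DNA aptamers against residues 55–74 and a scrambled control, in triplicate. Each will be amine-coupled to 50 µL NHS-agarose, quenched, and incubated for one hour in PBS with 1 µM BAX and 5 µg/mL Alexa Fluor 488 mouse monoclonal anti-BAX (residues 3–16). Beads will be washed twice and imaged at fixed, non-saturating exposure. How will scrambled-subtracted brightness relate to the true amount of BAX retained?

I first want to know whether the antibody sees captured BAX regardless of which aptamer holds it. Residues 3–16 lie at the flexible, exposed N-terminus, largely ahead of the segment that is uncovered on activation, and well separated in sequence from residues 55–74. For the comparison to fail, one aptamer would have to hide or expose that tail much more than the others. With all three directed at the same separate region, I think that is unlikely.

Next I notice that the antibody is limiting. At 5 µg/mL, IgG is about 33 nM, or 67 nM in binding sites, so it can label at most about 7% of the BAX. Unlabelled protein will compete for the beads and reduce the signal. However, every tube has the same mixture, so this mainly sets a common scale factor. It costs sensitivity without itself changing the ranking.

I also wonder about bivalency, since an antibody carrying two BAX molecules could bridge neighbouring aptamers and survive washing better than lone BAX. That could flatter a weak binder, but it needs both closely spaced aptamers and substantial loss of singly bound protein. Two brief washes of porous beads, where released protein can rebind, should limit that loss for reasonably tight binders. I would keep the washes short and the coupling densities matched, and be cautious about small differences.

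On balance, I expect scrambled-subtracted brightness to rise roughly in proportion to the BAX specifically retained, so a preparation twice as bright, comparing similarly sized beads, should hold roughly twice as much. I would report it as relative capture. An absolute amount would need calibration, for example by eluting the beads and running the protein beside BAX standards.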